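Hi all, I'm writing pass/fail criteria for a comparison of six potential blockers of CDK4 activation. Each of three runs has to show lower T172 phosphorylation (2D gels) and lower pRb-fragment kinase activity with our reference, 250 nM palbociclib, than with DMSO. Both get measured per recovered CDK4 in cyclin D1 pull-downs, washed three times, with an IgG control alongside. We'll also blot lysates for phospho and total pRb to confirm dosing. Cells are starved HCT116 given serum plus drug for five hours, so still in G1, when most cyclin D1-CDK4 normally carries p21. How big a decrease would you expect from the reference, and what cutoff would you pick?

During the five hours of serum, palbociclib enters the cells and occupies the ATP site of whatever CDK4 it can reach. Phosphorylation of pRb falls, so the lysate blot should look convincing. But T172 is phosphorylated by an upstream activating kinase, and occupying CDK4's own active site need not prevent that. A complex could be fully activated and merely unable to work while the drug sits in it.

Then I follow that complex through lysis, incubation with beads and three washes. Palbociclib binds reversibly, and each step gives it time to leave into drug-free buffer. Whatever remains must compete with ATP in the reaction. The enzyme that finally meets the pRb fragment is probably largely uninhibited, with its T172 phosphate intact.

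The p21 makes a decrease less dependable still. CDK4 held by this family of proteins tends to bind palbociclib poorly, so much of the recovered pool may never have carried drug. Where the drug does bind, it could favor complexes lacking p21, which might be more active after washing. Normalizing to recovered CDK4 corrects for yield but leaves that change in composition untouched.

Could arrest lower T172 phosphorylation indirectly? Feedback through other CDKs is possible, but both groups are still in G1 at five hours, so I cannot count on a cell-cycle difference. The IgG control handles nonspecific kinase, and the lysate blot handles failed dosing, yet neither makes palbociclib an activation blocker. A perfectly executed run could therefore fail both criteria.

I would expect no reliable decrease in either measurement, and possibly an increase, so I would set no palbociclib cutoff for them. Keep it as the positive control for reduced pRb phosphorylation in lysates. For the pull-downs, use cells left starved as the low reference, checking once beforehand that they yield measurable CDK4 and separate clearly from serum plus DMSO. If they do, fix each cutoff at half the observed difference, provided that exceeds replicate scatter. If they do not, use a CDK7 inhibitor as the reference, qualified by the same comparison.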